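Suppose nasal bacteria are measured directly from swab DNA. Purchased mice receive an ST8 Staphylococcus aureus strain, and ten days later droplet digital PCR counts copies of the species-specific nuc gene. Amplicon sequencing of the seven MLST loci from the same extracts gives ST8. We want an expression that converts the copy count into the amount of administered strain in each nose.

Both inoculum and resident genomes contain nuc, so the count is T = I + R. Commercial mice can carry ST8 residents, so MLST cannot separate the terms. If residents exclude the inoculum, I = 0 while T stays positive, mimicking success.

We therefore need the inoculum's share, p, giving I = pT. Estimate p from a finer marker, such as spa, verified to distinguish stock from residents. Culture noses and feces from every shipment before dosing to obtain those residents, whose prevalence is unknown. Without p, T is only an upper bound.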